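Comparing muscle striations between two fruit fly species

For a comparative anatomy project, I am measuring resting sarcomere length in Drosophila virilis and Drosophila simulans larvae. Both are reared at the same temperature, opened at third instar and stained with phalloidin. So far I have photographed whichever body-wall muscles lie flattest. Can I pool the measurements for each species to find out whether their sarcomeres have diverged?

Pooling would mix species with muscle identity and body size. D. virilis is the larger fly, and in D. melanogaster bigger third instars tend to have longer sarcomeres. Equal stage therefore doesn't guarantee a fair comparison.

Pick one homologous muscle, standardise your pinning, and measure its length between attachment sites along with its striation spacing. Start with a small sample spanning each species' size range and plot spacing against length. Evidence is mixed even in melanogaster, so this tells you whether the relationship applies to yours.

From that plot, choose a fibre-length bracket both species reach, and hold to it for the main collection. People have used 400–500 µm for melanogaster ventral-longitudinal muscles, but derive your own. Compare one mean per larva, state the exclusions, and check for leftover length imbalance and unequal slopes. If overlap is poor, seek smaller virilis and larger simulans instead of extending regression lines. Show the overall difference too, since size is itself a species trait.

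Before claiming divergence in muscle construction, compare body shape and crawling. In melanogaster, the Tubby shape marker shortens sarcomeres, and reduced activity can lengthen them.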